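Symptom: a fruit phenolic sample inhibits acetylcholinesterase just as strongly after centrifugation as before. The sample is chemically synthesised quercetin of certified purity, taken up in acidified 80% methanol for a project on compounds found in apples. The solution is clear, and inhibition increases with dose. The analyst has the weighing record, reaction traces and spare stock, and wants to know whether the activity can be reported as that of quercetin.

Activity that remains after spinning deserves a protein check when the sample was extracted from fruit. Acidified methanol leaves thaumatin-like protein in apple flesh supernatants, visible near 33 kDa on a Coomassie gel. That fraction inhibits both acetylcholinesterase and monoamine oxidase A, so it must be separated before polyphenols receive the credit.

Here the starting material is pure synthetic quercetin, which offers no route for fruit protein to enter. A dissolved small molecule is expected to stay in the supernatant. No electrophoresis or fractionation is needed, and you can complete the standard analysis.

1. Calculate the stock's molar concentration from the mass, certified purity and volume. Use the formula weight on the bottle, which accounts for any water of hydration.
2. Prepare fresh dilutions spanning weak to nearly complete inhibition, as solubility permits. Discard any that turn cloudy in assay buffer.
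3. Keep the methanol and acid content equal in every well, including the uninhibited control, and confirm that the buffer holds its pH.
4. Include a well without enzyme at each dose, because quercetin is coloured. Also add the compound to preformed reaction product to check that it does not alter the readout.
5. Measure initial rates in replicate, using the linear part of each trace, and subtract the corresponding blank rates.
6. Calculate percentage inhibition as 100 × (1 − sample rate ÷ solvent control rate).
7. Fit inhibition against log concentration to obtain the IC50, and repeat with independently prepared stocks to estimate its uncertainty. If half inhibition is never reached, state that the IC50 exceeds the highest soluble dose tested.
8. Report the value in molar units, along with the enzyme source, substrate concentration and incubation time.

Provided these routine controls pass, attribute the in vitro inhibition to quercetin. The unchanged activity after centrifugation is normal and needs no fix.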